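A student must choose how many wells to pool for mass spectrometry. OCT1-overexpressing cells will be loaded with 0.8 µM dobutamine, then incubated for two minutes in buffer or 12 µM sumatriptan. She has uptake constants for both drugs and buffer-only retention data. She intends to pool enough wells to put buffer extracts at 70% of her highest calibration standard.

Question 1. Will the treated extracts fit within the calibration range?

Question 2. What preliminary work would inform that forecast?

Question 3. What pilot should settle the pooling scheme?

Answer 1. The telling detail is that sumatriptan is itself carried into these cells, where it may interfere with dobutamine leaving. It can roughly double retention within two minutes, even well below its uptake Km. Treated extracts could therefore reach around 140% of the top standard or somewhat more. She should halve the pool at the same extract volume, or extend the calibration. Assuming trans-stimulation scaled by S/(Km + S) would wrongly place them just below the controls.

Answer 2. She should estimate internal sumatriptan as Vmax × S/(Km + S) × time ÷ cell water volume. A hypothetical influx of 240 pmol/min/mg into 6 µL/mg supplies up to 40 µM in one minute.

Next she should assay uptake using 2 µM probe and 20 µM partner, in both role assignments. Inhibition equals 100 × [1 − (treated − empty vector)/(untreated − empty vector)], left unclipped. Repeatable negative values favour higher retention and need confirming over roughly 0.3 to 50 µM of each compound. Values beyond 100% may signal stimulated efflux. Zero inhibition does not establish that efflux is unaffected.

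Answer 3. The deciding test is direct efflux. She should load for 60 minutes, wash twice, add each solution, and calculate treated-to-buffer retention at 2, 5 and 10 minutes. Time-zero and sub-minute samples matter because, given equal loading, a doubling means controls have already shed at least half their probe. If the ratio rises and levels off, she should not extrapolate with ln(ratio) = (k_buffer − k_treated) × t.

Empty-vector cells will check OCT1 dependence, and measuring cellular sumatriptan will confirm entry even without counterflow. Her pilot should set the final pool, since the twofold expectation has a narrow basis, its mechanism is unproven, and weak expression or substantial diffusion should reduce it.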